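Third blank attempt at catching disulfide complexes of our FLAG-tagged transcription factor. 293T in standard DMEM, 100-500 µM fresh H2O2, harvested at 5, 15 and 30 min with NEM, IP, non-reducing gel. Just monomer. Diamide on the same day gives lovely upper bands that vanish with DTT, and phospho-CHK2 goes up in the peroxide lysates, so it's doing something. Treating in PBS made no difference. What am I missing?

My best bet is the glucose in your DMEM, assuming it is 4.5 g/L. In 293T cells this can hide peroxide-induced p53 complexes, probably by supplying NADPH for disulfide reduction, and PBS during exposure alone does not overcome it. Grow cells in 1 g/L glucose, piloting overnight and several days, and treat in that medium too. Not every factor behaves this way, so run high glucose alongside, with untreated controls for both.

Alternatively, your factor has oxidizable cysteines but reacts too slowly with peroxide to compete with peroxiredoxins. Diamide bypasses that competition and oxidizes the glutathione pool, so its bands validate your trapping, IP and gel without predicting a peroxide response. Phospho-CHK2 can reflect DNA damage, which says little about your protein's thiols.

You can also test whether thioredoxin removes the complexes before you harvest. Pretreat with 1 to 2 µM auranofin for 30 minutes, then give 200 µM peroxide and stop at 30 seconds, two minutes and five minutes. Replace the medium directly with cold PBS containing 50 to 100 mM NEM, and keep NEM in the lysis buffer.

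Finally, oxidation may need a peroxiredoxin relay, as STAT3 does with PRDX2. Higher doses can hyperoxidize the relay, and overexpression can leave the linked fraction buried under monomer. Try 10 to 50 µM peroxide with five to ten times less plasmid, and probe the IP for PRDX1 and PRDX2.

If low glucose fails, I would test these together, with untreated, auranofin-only and diamide controls, and blot the non-reduced inputs for PRDX2 and hyperoxidized peroxiredoxin. Increased PRDX2 dimer with no change in your factor supports poor reactivity. Bands appearing early or only with auranofin suggest rapid reduction, while bands only at low doses suggest a relay. If your lysis is mild, check the pellet too, since an oxidized transcription factor could stay with the chromatin.

If that is blank, try one PEG-maleimide shift assay (block with NEM, reduce, then label), because an intramolecular disulfide or glutathionylation can look like ordinary monomer. After that I would stop optimizing peroxide. Use diamide to identify the partners and cysteines, and describe the complexes as diamide-induced until a physiological stimulus reproduces them.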